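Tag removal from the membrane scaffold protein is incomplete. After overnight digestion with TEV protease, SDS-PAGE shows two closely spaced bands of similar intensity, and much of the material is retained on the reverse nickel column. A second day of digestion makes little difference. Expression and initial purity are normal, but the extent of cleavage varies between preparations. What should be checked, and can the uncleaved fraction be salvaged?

Most likely the TEV site is partly buried because MSP self-associates, particularly when concentrated or carrying residual lipid. Inactive protease is the next candidate. To distinguish them, digest aliquots of the uncleaved material with fresh TEV, with and without 10 mM cholate, alongside a known soluble substrate in both conditions.

- If cholate is needed, access is limiting. Digest at about 1 mg/mL, and wash future preparations on nickel with 1% Triton X-100, then 50 mM cholate, then plain buffer.
- If fresh TEV alone works, the original enzyme was probably dying or inhibited. Dialyze out imidazole first, into 50 mM Tris pH 8, 100 mM NaCl, 0.5 mM EDTA and 1 mM fresh DTT.
- If the control fails without cholate, replace the TEV.

Also run the nickel-bound fraction on a gel. Both bands there suggest that cleaved MSP is sticking to tagged MSP or the resin, and a cholate wash with 20 mM imidazole should release it.

The uncleaved fraction is salvageable. Elute, dialyze and redigest under the best condition with 1:20 TEV by mass overnight at room temperature, removing EDTA and DTT before repeating the column. Anything still resistant will make good nanodiscs wherever you don't need a His tag to separate loaded discs from empty ones.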